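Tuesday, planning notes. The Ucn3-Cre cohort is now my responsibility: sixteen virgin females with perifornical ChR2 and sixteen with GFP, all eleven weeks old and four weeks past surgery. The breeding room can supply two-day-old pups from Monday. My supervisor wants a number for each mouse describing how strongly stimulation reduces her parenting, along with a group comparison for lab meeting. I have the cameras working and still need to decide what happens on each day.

Each pup test is also a lesson in parenting. If a virgin's first one happens without stimulation, she may stay parental when I later activate these neurons. Baselines could therefore erase what I am trying to measure.

So nobody meets a pup before Monday, and tether practice happens without them. Both groups get light on Monday, none on Tuesday and light again on Wednesday. Each test uses two pups and lasts five minutes from snout contact, ending immediately if there is a bite. I will keep non-retrievers and censor their latencies.

The group comparison is the group-by-session interaction. Monday may look dull, since I expect the gap mostly on Wednesday, when controls have improved.

For each mouse, I will take Tuesday minus Wednesday, subtract the GFP mean difference, and divide by the pooled within-group standard deviation of those differences. I will average this across fraction retrieved and fraction of time nesting with pups.

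That score is unvalidated, and the order evidence is slim. I must check that controls improve, that Tuesday shows no lingering suppression, and that latencies agree with the scores.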